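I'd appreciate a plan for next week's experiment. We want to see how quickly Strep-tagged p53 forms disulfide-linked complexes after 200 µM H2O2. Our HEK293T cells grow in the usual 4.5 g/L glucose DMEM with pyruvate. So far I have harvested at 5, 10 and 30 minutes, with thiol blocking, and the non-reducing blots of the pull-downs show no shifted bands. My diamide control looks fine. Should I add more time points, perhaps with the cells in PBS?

Lower the glucose during culture first. At 4.5 g/L, peroxide may leave almost no p53 complexes to time, and using PBS only during exposure will not restore them.

This week, move some cells into DMEM with 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. Move another batch the evening before treatment, since the necessary adaptation is uncertain. Repeat your existing time course in that medium. The supporting evidence is sparse, so run your present cultures alongside, with a no-peroxide dish for every condition.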